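Does a protein of the right size necessarily work? Preparations of human zinc-finger proteins often show the correct band on a blot and a bright fluorescent tag, yet reveal no preferred DNA sequence in a binding assay. Why they fail is unknown. The general difficulty is that a quality check can ask much less of a sample than its real job does.

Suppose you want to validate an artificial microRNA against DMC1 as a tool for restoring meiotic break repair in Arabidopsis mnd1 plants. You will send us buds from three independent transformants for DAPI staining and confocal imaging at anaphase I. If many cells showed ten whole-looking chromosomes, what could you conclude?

You would be inferring function from looks before the material had met its hardest test, which tends to exaggerate success. Your chromosome outlines are like the band, and staying whole through both divisions is like binding DNA. You could report a milder first division, but claiming repair might validate an ineffective tool.

In mnd1 dmc1 mutants, apparently intact univalents hide damage that emerges when sister chromatids separate, probably because cohesion holds the pieces together until then. Suspect the same of your knockdown. Send enough buds for about 50 anaphase II or early telophase II cells per line, alongside wild type, mnd1 and dmc1. Confirm that breaks form, and count seeds per silique. Full rescue should bring both fragmentation and seed set close to dmc1 values.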